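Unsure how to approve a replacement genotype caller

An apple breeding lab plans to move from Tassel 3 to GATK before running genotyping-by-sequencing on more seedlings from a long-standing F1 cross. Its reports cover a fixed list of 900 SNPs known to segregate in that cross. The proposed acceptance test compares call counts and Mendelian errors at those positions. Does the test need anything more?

**Diagnosis.** The proposed test is sufficient. A wider one is needed when a pipeline discovers SNPs and passes them on without a segregation filter. In cassava, Tassel 3 can report about 30 times more spurious SNPs than GATK 3.4, at sites that appear to be monomorphic, and a test confined to segregating markers never sees them. Here, every reported position is already known to segregate in this family. No monomorphic site is analysed, so that excess cannot enter a report.

**Action.** Run both callers on the same reads and extract the 900 positions. Filter each output at several genotype quality cutoffs, because the same score means different things in different programs. At each cutoff, record the number of calls retained and the number that the parental genotypes could not have produced. Compare errors where the retained totals are about equal.

**Decision.** If GATK does at least as well at the call rate the breeders need, approve the change and record its cutoff in the protocol.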